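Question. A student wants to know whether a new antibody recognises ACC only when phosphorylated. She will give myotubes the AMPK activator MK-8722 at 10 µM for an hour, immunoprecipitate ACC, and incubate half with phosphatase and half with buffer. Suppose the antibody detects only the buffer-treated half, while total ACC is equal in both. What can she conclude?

Model answer. Protein loss during incubation is the natural worry, but equal total ACC excludes it. The stimulus is also strong, and collateral damage can be confused with a treatment's intended action. Excessive light-driven silencing of inhibitory neurons, for instance, can lastingly disturb the cortex and may obscure their normal role. Here, 10 µM impairs respiration and can activate AMPK through AMP, so a claim about allosteric activation would require the lowest effective dose, around 1 µM or less.

Her claim, however, concerns only the antibody. The drug merely supplies phosphorylated ACC, and both halves come from the same cells, however their AMPK was activated.

She can conclude that recognition of ACC depends on phosphorylation under these blotting conditions. She should keep the planned dose, run the halves side by side and report both blots.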